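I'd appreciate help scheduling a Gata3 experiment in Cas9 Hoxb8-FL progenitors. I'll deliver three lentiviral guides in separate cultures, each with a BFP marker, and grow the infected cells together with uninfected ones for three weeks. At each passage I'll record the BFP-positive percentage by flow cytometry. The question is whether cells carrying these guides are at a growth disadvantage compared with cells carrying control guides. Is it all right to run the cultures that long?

Yes, keep the three weeks. Long culture is a concern when the readout is a pool's expression signature, which for Gata3 in these cells can be clear on days 3–5 and gone from day 7. That finding varies among labs, so anyone seeking target genes should compare early and late harvests. You are measuring competitive fitness, where change in the population over time is the result you want. A disadvantage may emerge only after an early burst of growth, so stopping early could miss it.

1. Infect replicate cultures with each Gata3 guide, and set up non-targeting and safe-locus guides in the same vector. The safe-locus guide accounts for the cost of cutting DNA.
2. Aim for roughly equal numbers of marked and unmarked cells, so that a shift in either direction is easy to see.
3. Take a baseline once BFP is fully expressed, at about day 3. Gate on live single cells, and use the same settings throughout.
4. Passage all cultures alike every two or three days, keeping them in exponential growth and carrying over enough cells to limit random drift. Record the BFP-positive fraction, f, each time.
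5. Confirm editing by sequencing the target sites in an early sample of sorted BFP-positive cells. Some marked cells will retain gene function, so the assay can understate the cost of a complete knockout.
6. Calculate R = f / (1 − f) at each passage, and plot log2 of R divided by its baseline value against time. Subtract the safe-locus value for the same day, treating independent cultures as your replicates.

Run the full time course, and report a growth disadvantage if the Gata3 guides show a sustained decline relative to the controls that is consistent across guides and replicates.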